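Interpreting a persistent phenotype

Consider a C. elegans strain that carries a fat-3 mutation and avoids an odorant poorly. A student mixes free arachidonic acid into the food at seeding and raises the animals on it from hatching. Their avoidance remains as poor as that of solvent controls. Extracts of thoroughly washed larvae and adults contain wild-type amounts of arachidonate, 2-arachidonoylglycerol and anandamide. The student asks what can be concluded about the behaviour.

A failed rescue is informative only if the supplement reached the animal. Free fatty acids added at seeding can give false negatives, presumably because they enter poorly, and when uptake is unknown the experiment should be repeated with the methyl ester. Here the extracts settle the matter. Arachidonate is back to normal, and the return of its products shows that it has been metabolized. Changing its chemical form is unnecessary.

The result is therefore read in the ordinary way. Calculate the difference in avoidance between supplemented and solvent-treated animals, using independent experiments as replicates, and check that its confidence interval excludes a meaningful improvement. Present the wild-type behaviour and lipid measurements beside it. The appropriate conclusion is that restoring whole-animal arachidonate is not sufficient to correct avoidance under these conditions.

The student should next consider other causes. The strain also lacks other polyunsaturated fatty acids, which can be supplied individually. It may carry an unrelated mutation as well, a possibility tested by outcrossing or by examining a second fat-3 allele.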